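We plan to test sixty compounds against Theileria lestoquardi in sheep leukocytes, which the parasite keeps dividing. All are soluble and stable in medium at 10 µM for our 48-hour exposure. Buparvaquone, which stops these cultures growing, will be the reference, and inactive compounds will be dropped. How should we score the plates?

Precipitation or decay would be the usual concern, but your compounds stay dissolved and intact. I would think harder about the temptation to judge one organism by another's response. Any test that needs something beyond the activity you want will overlook whatever fails that added condition. Protein made in bacteria can pass a test of one immune receptor and still excite immune cells, probably through contaminants that use another.

Your added condition would be that the sheep cells stop dividing, so you could discard useful compounds. In cattle Theileria, a compound can lower parasite load about as much as buparvaquone while the host grows normally for days. For your species that is a suspicion, which counting both partners will test.

Stain every treatment, including vehicle and 50 ng/mL buparvaquone, with DAPI and a parasite marker checked in your species. Count host cells and parasite nuclei per cell, scoring at least 50 cells per condition in three experiments. Keep anything that lowers parasite counts beyond control variation, however well the host grows.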